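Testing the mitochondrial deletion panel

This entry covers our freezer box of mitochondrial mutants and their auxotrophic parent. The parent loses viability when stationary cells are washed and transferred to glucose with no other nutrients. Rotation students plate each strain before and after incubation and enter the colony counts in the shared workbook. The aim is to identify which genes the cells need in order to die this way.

Newcomers usually reach for 2% glucose, but at that strength a mutant capable of three logs of protection can resemble its parent.

1. Standardize on washed 48-hour cells, OD600 1.3, 2% sorbitol, 37°C and 72 hours, so that runs are comparable.
2. Expose the parent to 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose. Expect killing to flatten around 10 mM, though this is established for only one background.
3. Adopt the weakest fully lethal dose on that curve, because extra sugar hides rescue without adding killing. This is the critical choice. Verify that counts exceed the detection limit, which can mimic a plateau.
4. Assay every mutant there and at 110 mM to distinguish dose-dependent from robust protection.
5. Compute S = final CFU / initial CFU to correct for input. Compare log10(S_mutant / S_parent) across doses using confidence intervals, since nonsignificance can hide modest effects.
6. Measure remaining glucose in low-dose tubes, because depletion imitates rescue.
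7. Corroborate hits with one-hour reactive oxygen and propidium iodide stains, which do not depend on regrowth.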